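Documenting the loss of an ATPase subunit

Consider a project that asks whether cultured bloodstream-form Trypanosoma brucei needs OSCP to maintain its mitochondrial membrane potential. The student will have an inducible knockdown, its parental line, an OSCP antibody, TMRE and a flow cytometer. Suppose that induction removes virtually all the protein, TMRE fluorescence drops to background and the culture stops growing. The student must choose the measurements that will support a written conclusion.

Measure protein, membrane potential and cell number together over a time course, beginning before the cells start to die. The order of events matters most, because dying cells lose their potential whatever has killed them.

A different approach is needed when bloodstream forms keep a small amount of the subunit. They can lose over 90% of OSCP while growing and staining normally. That hidden defect is revealed with carboxyatractyloside, whose IC50 falls tenfold or more, and confirmed on native blots. Here virtually no OSCP remains, and both staining and growth fail. The standard measurements already show the defect, and a drug test is unnecessary.

1. Start induced and uninduced cultures at equal density, with independent replicates. Include parental cells with and without the inducer to exclude an effect of the inducer itself.
2. Count the cells daily, diluting as needed to keep the controls in exponential growth. Correct for dilution and plot cumulative density on a logarithmic scale.
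3. Take samples for an OSCP immunoblot at each time point, using equal cell numbers and a loading control. Sample more often around the time that growth falters.
4. Stain matching samples with TMRE, keeping dye concentration, cell density, temperature and incubation time constant.
5. Treat one control sample with an uncoupler such as FCCP. This defines the fluorescence of cells without a mitochondrial potential.
6. Gate on intact single cells, excluding dead ones with a compatible viability dye, and record median TMRE fluorescence.
7. Subtract the uncoupled value from each reading, then express the induced signal as a percentage of the uninduced signal.

If OSCP disappears and the potential collapses in cells that are still intact, while the controls remain healthy, the student should conclude that these cells need OSCP to maintain their membrane potential and grow.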